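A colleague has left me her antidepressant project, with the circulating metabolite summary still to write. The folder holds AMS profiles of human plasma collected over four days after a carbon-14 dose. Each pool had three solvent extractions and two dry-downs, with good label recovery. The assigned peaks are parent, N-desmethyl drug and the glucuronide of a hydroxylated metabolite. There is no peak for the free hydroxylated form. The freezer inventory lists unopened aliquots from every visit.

Hydroxylation and N-demethylation appear together here, and the glucuronide's precursor is missing. That does not prove the precursor circulates, but an N-hydroxymethyl compound could have released formaldehyde during preparation and ended up as N-desmethyl drug. Good recovery would survive that change, since it only counts label.

The unopened aliquots therefore come before the summary. I will select times across all four days, precipitate once with cold solvent, and put the unevaporated supernatants promptly on the high-resolution LC-MS with her extracts. My targets are all previously seen metabolites and their breakdown products, including the +15.995 and −14.016 Da species, verified by retention and fragment spectra.

If the free form is clear relative to parent in fresh plasma and gone from her extracts, I will call it circulating but unquantified and note that the N-desmethyl share may cover both. I cannot estimate that split from raw signals, because response factors differ. Experience with this artifact is limited, so I will also put incubate-spiked blank plasma through each workup before asserting conversion.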